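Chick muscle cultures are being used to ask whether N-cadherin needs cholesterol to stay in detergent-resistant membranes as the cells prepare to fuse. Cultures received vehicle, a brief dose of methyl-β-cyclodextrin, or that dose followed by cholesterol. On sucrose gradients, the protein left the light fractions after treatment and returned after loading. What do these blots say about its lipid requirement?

Start with what produces the band. A protein floats when enough lipid stays with it through detergent extraction, which depends on the whole lipid mixture. Cyclodextrin extracts several components, so mild exposure can displace proteins as phosphatidylcholine and sphingolipid shares fall, even with bulk cholesterol steady. Added cholesterol may then order the remaining lipids. Different losses can therefore yield identical blots, and neither rescue nor a lone cholesterol reading identifies what left.

It follows that you must measure all three classes. Pellet membranes without detergent from vehicle, treated, add-back and time-matched recovery cultures in at least three independent experiments. Because losing one class inflates the others' percentages, express each per milligram of protein, then calculate loss = 1 − treated/vehicle.

If cholesterol alone falls, and add-back returns both it and flotation to baseline, cholesterol loss is a supported cause. If other lipids fall, call the association cyclodextrin-sensitive and reversed by cholesterol loading, then try reducing cholesterol synthesis. Laboratories differ in which losses they find, so establish the pattern in your own muscle cultures.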